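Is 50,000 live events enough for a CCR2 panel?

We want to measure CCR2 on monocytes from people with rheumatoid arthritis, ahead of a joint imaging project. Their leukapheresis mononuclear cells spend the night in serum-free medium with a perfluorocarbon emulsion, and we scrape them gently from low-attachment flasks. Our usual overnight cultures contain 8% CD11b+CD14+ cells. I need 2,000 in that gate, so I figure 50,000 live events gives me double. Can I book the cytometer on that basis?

Best answer: That night in perfluorocarbon changes your arithmetic. It can shrink the measured monocyte share about tenfold, even with scraping and excellent viability. Budget for only 5–12% of the frequency in identically cultured unlabeled cells. Taking the low end, you need 2,000 / (0.08 × 0.05) = 500,000 live events.

The evidence is thin, so first compare monocyte percentages and absolute yields with and without emulsion for several patients. Cells may be sticking or losing surface CD14. If they are physically lost, CCR2 on the remainder could be unrepresentative.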